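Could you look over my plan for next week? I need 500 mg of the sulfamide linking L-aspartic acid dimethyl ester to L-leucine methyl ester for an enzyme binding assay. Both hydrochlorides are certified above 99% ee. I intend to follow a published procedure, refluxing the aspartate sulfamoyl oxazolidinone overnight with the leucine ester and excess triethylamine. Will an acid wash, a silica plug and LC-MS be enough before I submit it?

Go through the sulfamoyl chloride instead, so that heat and base never meet. Your reflux, although published, can give diastereomers, probably by deprotonating the α-carbons. They share a mass, survive acid washing and will probably pass through the plug together.

Heat the aspartate salt, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride and no base at 60 °C for 24 hours, trapping the acidic gases. Evaporate, stir with ether for an hour, filter and concentrate. Take the residue to 0.14 M in dichloromethane with 1.1 equivalents of the leucine salt. Cool in ice and add 1.3 equivalents of triethylamine last, topping up cold towards 2.1 if conversion stalls. After 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, then chromatograph.

The scrambling has been seen in only one laboratory and its cause is untested, so examine both crude and purified product. Look for paired carbon signals and integrate resolved methoxy protons. Spike in product made from D-leucine ester to show that you could detect a second diastereomer.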